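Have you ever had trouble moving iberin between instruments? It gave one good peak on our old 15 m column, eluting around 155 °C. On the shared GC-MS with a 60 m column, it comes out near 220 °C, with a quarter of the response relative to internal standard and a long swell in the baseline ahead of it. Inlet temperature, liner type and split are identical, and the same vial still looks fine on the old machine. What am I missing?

This looks like iberin decomposing inside the longer column. It is a sulfoxide that undergoes thermal elimination to allyl isothiocyanate, and it now elutes 65 °C hotter after a longer journey. Product formed along the way runs ahead of the parent, giving that swell. Your old machine has already cleared the sample.

Check the spectra across the swell. Allyl isothiocyanate gives m/z 99, 72 and 41, and a smear of 99 ending at the iberin peak would be strong confirmation. Breakdown in the inlet would instead give a sharp, early peak, possibly hidden by your solvent delay.

First, hold the oven at 150 °C until iberin elutes, then ramp up to clean the column. That protects its homolog sulforaphane, but iberin's limit may differ, so check that the swell disappears and the response recovers, and go cooler if needed. The inlet and transfer line shouldn't need cooling.

Expect a long hold on 60 m. To shorten it, raise helium to about 2 mL/min, pump permitting, or fit a 15 m column with a 0.1 to 0.25 µm film, ideally your old one.

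Residues on a shared column can add to the loss. If iberin or an activity test mix tails, trim 0.5 m from the front and fit a fresh deactivated liner.

Failing that, keep iberin on the old instrument, or use reversed-phase LC with MS or UV detection near 240 nm. Avoid simply applying a fourfold correction, because the loss will vary with matrix and column condition.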